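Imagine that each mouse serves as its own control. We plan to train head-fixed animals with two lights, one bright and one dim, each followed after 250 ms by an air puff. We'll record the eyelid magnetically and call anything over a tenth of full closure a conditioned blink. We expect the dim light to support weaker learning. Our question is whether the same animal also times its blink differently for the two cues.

You might think a paired test takes care of everything. But pairing doesn't change what the detector lets in, and the word from the bench, which is all we have, is that a tenth of closure admits random twitches. Perhaps those make up more of the dim-light detections. Then timing would look worse even if the learned blinks were fine.

So plot amplitude against latency for each cue. Fit onset and peak, allowing for mouse, with and without each trial's amplitude. Check the adjusted answer against big blinks of similar size.

Now, those little movements could equally be learning in its early stages, and adjusting could wipe out a real difference. That's why you also run the very same detector where there's no stimulus, staying away from baselines already picked for stillness. Divide that rate by each cue's detection rate, and you have its approximate false share.

If the fits agree, or false detections are rare, keep the plain comparison. If the dim cue has the bigger false share and adjusting closes some of the gap, lead with the adjusted answer and show both.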